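When does a measurement of ability become a measurement of diet?

Nematode researchers use auxin to trigger removal of a chosen protein. Strong doses delivered in ethanol can leave a sparser lawn of edible bacteria, though nobody knows why. Slow worms may then simply be underfed.

Lipid researchers may withhold glucose so that fibroblasts take up a purer galactose tracer. Labelling reportedly falls instead, probably because synthesis itself depends on glucose. Both designs invite error by leaving nutritional sufficiency unchecked.

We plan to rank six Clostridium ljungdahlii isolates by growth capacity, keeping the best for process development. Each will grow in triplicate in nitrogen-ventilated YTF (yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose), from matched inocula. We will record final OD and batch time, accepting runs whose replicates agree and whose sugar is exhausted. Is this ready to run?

Here too, performance is scored on food merely presumed adequate, so any shortage will be charged to the organism.

| System | Short supply | Misreading |
|---|---|---|
| Worms | Bacteria | Protein loss harms growth |
| Fibroblasts | Glucose | Synthesis is weak |
| Isolates | Trace metal | Growth capacity is low |

The ranking might therefore reward thrift and discard the best grower. Unlike the parallels, there is no treatment to undo, because the standard recipe is itself deficient.

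YTF limits this species' type strain through iron, roughly doubling batch time, and any isolates that are similarly limited could still pass both acceptance tests. Before screening, add 20 µM iron(II) (5.6 mg/L ferrous sulfate heptahydrate) throughout. Pilot each isolate with frequent sugar measurements, and if consumption settles to a constant rate with fructose left, test more iron before blaming pH or the isolate.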